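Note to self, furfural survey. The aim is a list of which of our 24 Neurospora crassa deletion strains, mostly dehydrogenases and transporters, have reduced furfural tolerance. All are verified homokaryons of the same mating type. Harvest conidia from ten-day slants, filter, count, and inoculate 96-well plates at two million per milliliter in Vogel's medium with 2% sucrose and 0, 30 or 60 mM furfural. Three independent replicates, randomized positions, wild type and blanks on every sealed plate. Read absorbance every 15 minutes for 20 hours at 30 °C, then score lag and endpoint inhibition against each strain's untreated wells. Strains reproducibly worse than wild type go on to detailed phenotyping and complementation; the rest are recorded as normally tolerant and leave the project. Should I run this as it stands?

We can be comfortable with the genetics, since homokaryons exclude masking by wild-type nuclei and complementation will catch background mutations. Comparing each strain with its untreated wells handles ordinary slow growth. Furfural is volatile, but sealing and randomization limit that bias. Absorbance becomes unreliable as mycelium mats, though it should serve for early growth.

The harder question is what that growth represents. Plate tolerance assays suit yeast and bacteria, where we inoculate vegetative cells and watch more of the same cells appear. Here we start with dormant conidia, so our lag and much of our 20-hour signal reflect germination and germling growth. Conidia and established hyphae differ in metabolism and gene expression, and dehydrogenases and transporters could easily matter at one stage only. A strain might therefore germinate like wild type in furfural yet cope badly as mycelium. Follow-up would remove false positives, but we would never revisit that false negative, because the strain leaves the project.

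We should also check the doses. They are about 2.9 and 5.8 g/L, substantial for a germinating spore, and nothing here tells us that wild type grows in them within 20 hours. If it barely moves, no mutant can look worse. That is only a risk, but one plate would resolve it.

So I am fairly confident we should amend the survey, although I can't predict that any of these strains will prove stage specific. Let's first run a wild-type dilution series to choose partly inhibitory doses. Then we run the conidial screen alongside a hyphal challenge of all 24 strains, measuring extension from growing colony margins on sealed agar plates with and without furfural, and record a strain as normally tolerant only if it matches wild type in both.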